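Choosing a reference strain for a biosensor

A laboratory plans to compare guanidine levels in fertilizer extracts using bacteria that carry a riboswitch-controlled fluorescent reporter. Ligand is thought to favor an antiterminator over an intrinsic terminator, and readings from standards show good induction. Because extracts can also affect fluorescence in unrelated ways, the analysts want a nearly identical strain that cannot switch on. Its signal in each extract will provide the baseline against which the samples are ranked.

The ranking depends on a reference that has lost antitermination but still terminates normally. Flipping a long run of pairs across the terminator stem appears to provide one, since the hairpin keeps its pairing, GC content and U-tract. However, even four flips next to the loop can let polymerase through. The reference may then be permanently on, and subtracting its signal can hide real positives. Qualify it before measuring any extracts.

Begin by listing the terminator pairs whose 5′ bases take part in the antiterminator. From each end of this stretch, prepare a series in which every candidate carries one more flip than the last. Include all the small steps, as the best candidate may need only two or three.

Next, make a shortened version of each candidate and of the parent, deleting the aptamer together with the upstream strand of the antiterminator. These versions matter most, because they expose terminator damage with no competing structure present. A U-tract mutant cannot supply that information.

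Measure the full-length candidates with and without guanidine, and the shortened versions in the same run. Fractional readthrough equals (F − B)/(C − B), for shortened-version fluorescence F, cellular background B and matched terminator-free fluorescence C. A candidate passes if its value lies close to the parent's, judged by replicate noise and the sensor's response range.

Among those that pass, choose the least altered candidate that stays low under both conditions, and check that the opposite series supports the same conclusion. Bright candidates that fail have defective terminators and do not contradict the switching model. Bright candidates that pass may be adopting an unplanned fold with upstream RNA. Neither makes a suitable baseline. Once a reference qualifies, run it beside the sensor in every extract.

Tolerance to flips has not been widely mapped, so use these numbers only to get started. A sturdier terminator may accept more, and a stronger antiterminator may demand more. Should no candidate qualify, change the upstream antiterminator strand wherever aptamer function permits. Sensors that act through translation or Rho need a different validation.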